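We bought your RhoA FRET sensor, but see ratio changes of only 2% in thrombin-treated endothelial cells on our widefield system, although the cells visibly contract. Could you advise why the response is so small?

The likeliest explanation is that background and whole-cell averaging are diluting a larger local response. Contraction suggests that thrombin is working, and even good RhoA sensor responses are often only 10 to 30%. I'd check these in order:

1. The analysis may be flattening the change. Subtract background from each channel before dividing, align the channels, and measure small regions, excluding dim retracting edges.
2. You may be missing the peak or starting from a high baseline. Reduce serum for a few hours, record two minutes of baseline, and image every five seconds during addition of about 1 U/ml thrombin.
3. Expression may be too high. Excess sensor can overwhelm regulators such as RhoGDI, so compare dim and bright cells and use the dimmest with adequate signal.
4. The optics may be compressing the ratio. Confirm that both images use donor excitation with well-separated emission filters, and check unstimulated cells for bleaching drift.

Reanalysing an existing movie is the quickest first test. Then compare constitutively active and inactive sensor controls, if available, at identical settings. A clear difference points to your cells or timing, while little difference points to the optics or construct. In that case, sequence the plasmid, since similar fluorescent proteins can recombine, especially during lentiviral delivery. A RhoA pull-down or G-LISA one minute after thrombin will independently confirm activation.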